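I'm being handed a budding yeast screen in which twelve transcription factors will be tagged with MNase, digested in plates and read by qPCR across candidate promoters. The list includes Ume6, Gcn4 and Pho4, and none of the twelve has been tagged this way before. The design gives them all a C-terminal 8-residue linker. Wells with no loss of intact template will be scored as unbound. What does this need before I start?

A blank well could just mean a fusion that doesn't cut. Short linkers can do that to some factors, whatever the readout, so one success won't vouch for the other eleven. I'll default to the standard 33 residues.

For each short fusion I want to keep, I'll run DNA from sequence-verified short, long and free MNase strains on a gel, before and 2.5 minutes after calcium. The short one stays only if it smears more than free MNase. Every factor I can't compare this way goes into the plates with the long linker.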